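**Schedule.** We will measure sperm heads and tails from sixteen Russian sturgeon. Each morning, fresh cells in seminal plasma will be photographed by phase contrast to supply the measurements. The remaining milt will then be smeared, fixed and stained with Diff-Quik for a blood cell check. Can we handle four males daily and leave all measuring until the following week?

**Colleague's response.** Seeing a borrowed stain in a sizing project made me pause, because processing can change dimensions, and no later analysis reliably restores them. Diff-Quik does swell fixed sperm heads in this species, though nobody knows how, which is why Spermac is preferred for measuring stained smears.

For that bias to arise, however, the measured cells must have met the dye. Yours are photographed unstained, and nothing done afterwards to the leftover milt can reach those images.

Keep the schedule. Photograph four males a day, stain the blood cell smears as usual, and measure about 30 sperm per male from the saved images the next week.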